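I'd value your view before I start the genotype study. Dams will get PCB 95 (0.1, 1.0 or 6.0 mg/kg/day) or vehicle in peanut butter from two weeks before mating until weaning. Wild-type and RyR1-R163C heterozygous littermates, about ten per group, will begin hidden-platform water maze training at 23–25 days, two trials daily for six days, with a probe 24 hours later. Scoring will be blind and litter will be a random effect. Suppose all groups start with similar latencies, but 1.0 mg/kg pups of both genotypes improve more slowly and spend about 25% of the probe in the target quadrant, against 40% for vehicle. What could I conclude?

I first ask what else could lengthen latencies and flatten the probe. Slow swimming could do the former, but a slow pup that knows the location should still favor its quadrant, and 25% is chance. Similar starting latencies also argue against gross incapacity, although only weakly if most pups time out. Poor vision or little motivation could mimic both results, but the impairment would have to be substantial, and I think that less likely at this dose than a learning deficit. Swim speed, floating, wall-hugging and a final visible-platform test would check it cheaply.

Next I wonder what a genotype effect would look like. With exposed wild types already at chance, the probe cannot show heterozygotes doing worse. Extra sensitivity would have to appear in the acquisition curves or at 0.1 mg/kg.

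I would conclude that developmental exposure at 1.0 mg/kg/day impairs spatial learning and memory in weanlings of both genotypes, provided those routine performance checks are normal. Because acquisition was slower, I would not claim a separate retention defect. The result shows that the mutation is unnecessary for the impairment, but it neither establishes nor excludes added susceptibility or a ryanodine receptor mechanism.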